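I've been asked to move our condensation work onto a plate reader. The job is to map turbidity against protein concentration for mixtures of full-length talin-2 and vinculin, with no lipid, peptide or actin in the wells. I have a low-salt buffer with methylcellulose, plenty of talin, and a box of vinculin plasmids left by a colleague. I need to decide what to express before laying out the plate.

Most people would grab the N773A/E775A plasmid, since that is the familiar activated vinculin. I would probably get a plate of baseline readings. Vinculin's head grips its tail at two places, and those substitutions loosen only one. With nothing in my wells to open talin-2, the surviving contact is enough to prevent droplets. Reading scattered light won't alter that.

Could I avoid the tail altogether by expressing D1? That fails too, probably because occupying sites on talin doesn't tie its dimers together.

So I need full-length human vinculin with both contacts broken: N773A/E775A together with K944Q/R945Q/K1061Q. I'll verify all five changes before expressing it.

I'll premix the stocks, dilute to an equimolar series, and read after an hour at room temperature. My range of 1 to 6 µM is only a guess. I must match salt across wells, counting what the stocks bring in. Aggregates also scatter light, so I'll check cloudy wells for fusing spheres. The two-contact requirement may not hold in other buffers, so the double mutant gets a comparison row.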